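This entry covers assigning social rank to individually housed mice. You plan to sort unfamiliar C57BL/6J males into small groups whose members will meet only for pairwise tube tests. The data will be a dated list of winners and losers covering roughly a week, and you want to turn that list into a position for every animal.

Expect winners to reverse often and ranks to be unstable under this design. A final league table hides the problem, because even random outcomes can be sorted into one. Ranks are steadier following resident-intruder encounters in the home cage. However, evidence for the contrast is limited and laboratories report differing results, so diagnose your own groups.

1. Hold a tournament every day for at least seven days. Include two round robins, reversing the animals' order for the second.
2. Follow ranks with Elo ratings. Measure both how well ranks carry over between round robins and how regularly the same member of each pair wins.
3. Simulate the contests as coin flips. Compare both measures across all groups with those simulations to learn whether the protocol outperforms chance.
4. Judge each group separately. A workable pass is an order that does not change for at least four round robins.

The following procedure can precede tube testing or follow a failed check.

1. Use three or four males from different litters per group, matched within two weeks of age and about two grams. Larger weight differences could affect rank.
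2. Cage them singly for about five days beforehand and throughout.
3. Let each pair meet twice, once in each animal's cage, for 30 minutes to 1 hour under dim red light. Four mice need twelve encounters over about six days.
4. Run the tournaments and check as above. Monitor weights, because the animals lose weight during the protocol.

Do not substitute attack scores for tube results, since attack probability does not track rank in these mice. If you need to attribute an improvement to the encounters, run tube-only groups alongside. Whether simply extending tube testing settles ranks has not been established.

Use the ranks from passing groups. For a failing group, assign none, try the encounter procedure and retest before manipulating any animal.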